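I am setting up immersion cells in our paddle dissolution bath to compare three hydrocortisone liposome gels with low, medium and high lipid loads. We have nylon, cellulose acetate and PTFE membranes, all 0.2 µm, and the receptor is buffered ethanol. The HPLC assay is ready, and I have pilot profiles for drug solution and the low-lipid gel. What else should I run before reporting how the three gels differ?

Most people would take the membrane giving the widest gap between solution and pilot gel, then use it throughout. That can reward interference, because a membrane that catches vesicles widens the gap itself. Moreover, membranes may agree for solution and lean gel yet diverge severalfold for a rich one.

Cross all three gels with all three membranes, starting with the high-lipid gel and allowing about six cells each. Add hydrocortisone dissolved at equal strength in the gels' solvent. Soak the membranes in receptor first, confirming that the PTFE wets.

Over eight hours, calculate Q = (CV + vS)/A from the current concentration C, vessel volume V, aliquot volume v, summed earlier concentrations S and exposed area A. Fit the linear stretch as Q = k√t + b, giving rate k and lag (b/k)². Measure retained drug after sonicating the chopped membranes in ethanol for 15 minutes.

Gel by gel, compare rate ratios between membranes with confidence intervals. Eliminate membranes showing lower rates together with longer lags and higher retention. Before trusting the survivor, assay the vessel fluid for lipid, since vesicle passage could exaggerate release.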